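A microbiologist would naturally assume that a drug which fails the standard susceptibility test can be dropped. Yet an inhibitor of unsaturated fat synthesis can look useless against the fungus Cryptococcus in air, and stop its growth at the carbon dioxide level of tissue, possibly because the gas remodels its membrane.

Notice that extra plates in air would all agree. Replication cannot recover an effect whose precondition is missing. Now take a different problem.

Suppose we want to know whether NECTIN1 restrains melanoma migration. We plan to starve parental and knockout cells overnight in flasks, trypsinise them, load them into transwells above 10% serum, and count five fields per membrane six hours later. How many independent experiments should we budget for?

Before calculating power, ask whether there will be a difference to detect. The antifungal needs carbon dioxide, and this protein needs junctions between cells. Trypsin destroys those, and our parental cells can cross before rebuilding them. They are our plates in air. Their counts will climb towards the knockout's, and each repeat will make us surer that NECTIN1 does nothing.

Unlike a gas, junctions can't be piped in, so we must allow time for building them. Seed about 40,000 cells per 6.5 mm insert and starve them there for 12 hours, with serum-free medium on both sides. Confirm junctions by staining a spare control for α-catenin, and move the others, undisturbed, over serum. Then choose your number of experiments from the variation in knockout-to-control ratios in pilots run that way.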